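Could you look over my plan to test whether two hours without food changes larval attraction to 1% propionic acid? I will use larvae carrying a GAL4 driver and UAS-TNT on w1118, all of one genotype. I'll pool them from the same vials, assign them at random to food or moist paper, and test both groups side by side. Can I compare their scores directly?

Yes, you can. Extra genetic controls matter when a difference between genotypes is attributed to silencing, because even backcrossed controls can be weakly attracted at this dose. Your larvae share one genotype and the same vials, and are randomized and tested together, so strain, background and batch are common to both groups.

Run replicate plates and score each as (O − S)/(O + S), using the odor and solvent zone counts. Compare fed and unfed plates with a two-sample test, and report any difference as the effect of food deprivation in this genotype at 1%.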